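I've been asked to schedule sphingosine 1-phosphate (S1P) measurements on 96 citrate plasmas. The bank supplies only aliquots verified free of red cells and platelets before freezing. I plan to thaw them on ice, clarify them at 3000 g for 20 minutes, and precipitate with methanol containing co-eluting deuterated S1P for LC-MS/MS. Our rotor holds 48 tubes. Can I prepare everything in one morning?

Ion suppression is the obvious worry, but a co-eluting deuterated standard corrects for that.

I pause longer over the spin, because a cleanup driven hard can disturb a sample more than it cleans it. With citrated whole blood, 2000 g or more for 20 minutes can raise S1P slightly above a moderate spin's value, possibly because packed red cells release it. Labs disagree on this, so if I were starting from blood I'd check with split samples and platelet counts.

But release requires cells, and these aliquots have neither red cells nor platelets. The step at which spinning could add S1P is over before the tubes reach me.

So I'll keep 3000 g for 20 minutes. Two loads take 40 minutes of spinning, and I can start precipitating the first while the second runs. I'll book one morning.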